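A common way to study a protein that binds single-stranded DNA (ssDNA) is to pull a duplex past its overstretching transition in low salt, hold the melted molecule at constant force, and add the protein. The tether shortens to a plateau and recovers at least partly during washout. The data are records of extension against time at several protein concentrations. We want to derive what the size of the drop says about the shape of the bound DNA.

First calculate how much the tether could shorten with no compaction at all. Melting breaks base pairs, but the peeled strand usually stays attached and slack while its partner carries the whole force F. The taut strand's extension per nucleotide is

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

Fit bare ssDNA in your buffer. In 50 mM sodium, typical values are contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN, with kT = 4.11 pN·nm.

If protein couples the strands, each carries F/2, so the tether shortens by x(F) − x(F/2). At 80 pN, that is about 0.60 − 0.55 = 0.05 nm/nt, which can dwarf real compaction. The remaining steps follow from this.

1. Compare your drop with the prediction. A match favors coupling, and a smaller drop could be partial coupling. Convert neither into length absorbed per protein.

2. Because sharing needs two strands, remove one. Attach both beads to one strand, digest the other with exonuclease, check the bare tether against x(F), and repeat at the same force in the same buffer. Shortening that disappears depended on the complement.

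3. Because sparse binding also gives small signals, check occupancy. Take koff from washout and kobs from binding at concentration c. Then kon = (kobs − koff)/c, and occupancy is c/(c + koff/kon). An oligomerization-deficient mutant helps if binding is irreversible. Similar rates on both substrates do not validate amplitudes.

4. Because tension suppresses compaction, measure the single strand at several forces. Equilibrate at high force and fit a rapid release to separate L from p. Below about 10 pN, allow for lengthening as secondary structure is disrupted.

This argument infers coupling indirectly, and some proteins may not bridge strands. It does not apply if the complement has left, both strands start taut, or overstretching produces base-paired S-DNA, which higher salt favors.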